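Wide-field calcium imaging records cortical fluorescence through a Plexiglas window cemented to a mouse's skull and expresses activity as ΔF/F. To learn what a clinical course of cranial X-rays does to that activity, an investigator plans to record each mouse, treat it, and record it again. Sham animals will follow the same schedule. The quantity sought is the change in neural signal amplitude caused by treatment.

The window lies in the beam along with the brain, and irradiation can degrade its optics. Let a be transmission, B background, and F₀ resting fluorescence. Then

measured ΔF/F = aΔF/(aF₀ + B) = kS,

where S is the true ΔF/F and k = aF₀/(aF₀ + B). Attenuation cancels if B is zero. Otherwise, lower transmission or added background reduces k.

Dividing follow-up by baseline gives (k₂/k₁)(S₂/S₁). Dividing again by the sham ratio removes ordinary aging but leaves

observed ratio = radiation's optical factor × radiation's neural factor.

One measurement cannot determine both factors, however many mice are used. Power carries the optical factor squared.

The design must therefore make that factor equal one. Randomize age-matched mice, deliver radiation or sham anesthesia, and implant everyone afterwards. This sacrifices the baseline, but at equal window ages k should match, so the treated-to-control ratio estimates the neural effect. Verify the match using raw brightness and vessel sharpness at fixed settings.

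The optical damage is thinly documented and unquantified, so no standard correction can replace this ordering.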